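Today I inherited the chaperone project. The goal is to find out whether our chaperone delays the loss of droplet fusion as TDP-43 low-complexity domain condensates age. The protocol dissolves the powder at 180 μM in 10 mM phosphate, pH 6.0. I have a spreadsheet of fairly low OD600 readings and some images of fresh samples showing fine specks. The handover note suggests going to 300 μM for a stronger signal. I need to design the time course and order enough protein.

To measure a loss of fusion, I need a control that fuses at the start, and those specks may never have done so. This domain can stall as tiny droplets when concentrated, and its turbidity can fall too. The low OD600 therefore doesn't tell me we are near saturation. Going to 300 μM would raise the equilibrium amount of dense phase, but could leave me comparing two samples that were stuck from the outset. Any chaperone effect might then have nothing to do with aging.

So the baseline comes first.

1. I will dilute a fresh 180 μM sample twofold with its own buffer and watch for several minutes. Bigger droplets or more cloudiness would suggest we have overshot. Fusion may need another dilution.
2. I will prepare 10, 20, 40, 80 and 160 μM separately, extending downward if needed to find where droplets first appear. My best guess for fusion is about 40 μM.
3. I will set each to pH 6.0 after dissolving, as acid left from purification scales with the powder.
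4. At one fixed age, I will measure diameters and count mergers per contact. Those decide the concentration, whichever well is cloudiest.
5. I will run thioflavin T alongside and establish the baseline within its lag phase. Specks that respond to dilution while fluorescence is low shouldn't be written off as aggregates.
6. Only then will I follow the merging fraction over time, comparing chaperone with its storage buffer alone. If that buffer adds salt, I must find the window again in the final mixture.

Yeast RNA at 20 ng/μL can get 100 μM protein fusing, but it would complicate the chaperone question, so it stays in reserve.

The expected window has only slight evidence behind it, and the cause of stalling is unsettled. I will size the order after this pilot and recheck the new batch when it arrives.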